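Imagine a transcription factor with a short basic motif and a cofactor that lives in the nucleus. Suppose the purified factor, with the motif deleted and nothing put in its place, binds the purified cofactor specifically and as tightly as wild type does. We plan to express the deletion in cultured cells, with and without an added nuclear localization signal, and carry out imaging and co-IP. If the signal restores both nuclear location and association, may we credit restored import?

Let us recall when that inference gets people into trouble. It is when rescue is their only evidence that the motif is dispensable for association. Tagged Arabidopsis VIN3, overexpressed with VAL1 in HEK293T cells, is the known example. Another signal restores the deletion's co-IP, and yet changing one residue in the original motif can remove nearly all of it while the protein stays in the nucleus. With rescue alone in hand, you would mutate the third position of the signal's core and try again without an extra signal.

Now look at what we were given. Our purified deletion binds as well as wild type. There is no substitute signal on that protein, and there is no importin in the tube. Binding therefore needs neither of them, and it does not need the deleted motif. We already have the independent evidence that rescue cannot supply, so the ordinary experiment will do.

Here is how you run it. Start with three constructs bearing the same tag: wild type, the deletion, and the deletion with the added signal. Express each with the cofactor, and include the tag alone to show you the background.

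Next, stain the nuclei and image the cells. You are checking that the deletion is cytoplasmic and that the added signal takes it back into the nucleus.

Then prepare the lysates in the same way, match the inputs and immunoprecipitate through the tag. Blot for both proteins in the inputs and on the beads, so that a difference in expression or capture does not pass for a difference in association.

Finally, put the images next to the blots. If association disappears when the factor is left outside the nucleus and returns when it is brought inside, the cellular result agrees with the biochemistry. You have no need of further point mutants for this question. Report the rescue as restored import.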